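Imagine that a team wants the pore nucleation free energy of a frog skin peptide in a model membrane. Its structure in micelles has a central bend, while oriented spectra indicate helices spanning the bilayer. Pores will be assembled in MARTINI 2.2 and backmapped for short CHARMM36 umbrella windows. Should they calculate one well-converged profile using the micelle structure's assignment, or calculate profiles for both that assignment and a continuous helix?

The assignment shapes the coarse-grained pore, backmapping copies that pore, and short windows can retain it. A steady profile can therefore still reflect its preparation. For melittin in cholesterol-free POPC, kinked preparation gives roughly 25 kJ/mol more than a continuous helix, with both apparently converged. Results differ between labs, and for the frog peptide this is a risk to check. It follows that they should calculate both, with three independent replicas each. Their spectra make the helix the default without validating its value. They should use it if the profiles agree within replica error, and otherwise report both.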